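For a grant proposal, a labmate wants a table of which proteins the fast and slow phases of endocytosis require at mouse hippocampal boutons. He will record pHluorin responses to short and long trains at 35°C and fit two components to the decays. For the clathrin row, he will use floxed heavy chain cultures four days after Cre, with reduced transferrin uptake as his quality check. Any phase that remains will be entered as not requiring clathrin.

That row could be wrong for both phases. At 35°C, deep clathrin depletion removes the fast and the slow component, after short or long trains. Day four gives only about 75% somatic loss. At room temperature that largely blocks transferrin uptake while leaving retrieval almost intact, so his check cannot certify sufficient depth. It remains unsettled whether warm boutons tolerate partial loss too, and labs report different outcomes, so he needs to measure this himself.

He should record daily until about day six, aiming for 90% loss. Each day he should quantify clathrin in boutons and somata, then plot transferrin uptake and each component of the peak-normalized decay against it, all assayed at 35°C. A lost phase should return with wild-type heavy chain, the leftover signal should be acid-quenchable, and AP2 and dynamin should be intact. Calling the requirement direct would also take acute inactivation.

He should enter a phase as clathrin-dependent if it fails and is rescued. For a surviving phase, he should write "tolerates" and the measured loss.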